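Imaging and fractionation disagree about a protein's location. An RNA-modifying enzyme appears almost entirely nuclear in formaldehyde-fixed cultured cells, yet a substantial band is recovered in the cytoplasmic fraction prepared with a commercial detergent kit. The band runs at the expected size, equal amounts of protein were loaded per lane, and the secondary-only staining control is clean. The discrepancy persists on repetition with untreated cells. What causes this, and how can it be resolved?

The likeliest cause is that the enzyme leaks out of nuclei during fractionation. Soluble nucleoplasmic proteins escape within minutes of detergent lysis, whereas formaldehyde fixes them in place. The quickest check is to reprobe the blot for a soluble nuclear protein, or fractionate cells expressing NLS-GFP. Lamins and histones stay behind even in leaky nuclei, so they cannot exclude this.

The causes to consider, in order, are these:

- Nuclei are leaking. Replace the kit with about 25 to 50 µg/mL digitonin for 5 to 10 minutes on ice, which spares the nuclear envelope. Use the lowest dose that releases GAPDH. If the band largely disappears, the kit was responsible.
- Loading and imaging measure different things. Equal protein loading does not represent equal cell numbers, so load equal cell equivalents alongside whole-cell input. Images show concentration, and a cytoplasm with a tenth of the nuclear concentration but four times the volume holds almost 30% of the protein. Compare integrated intensities over whole compartments.
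- One antibody signal is nonspecific. Neither the expected size nor a clean secondary-only control validates the primary. Confirm that both the band and the staining fall after knockdown or knockout.
- Staining misses a real cytoplasmic pool through epitope masking or extraction, which knockdown cannot reveal. Try an antibody against another epitope and gentler permeabilization. If the enzyme is METTL3, stain with Proteintech 15073-1-AP, since Abcam ab195352 detects the cytoplasmic pool on blots but can miss it in fixed cells.

If the methods still disagree, tag the endogenous protein with a fluorescent protein and image live cells, which avoids both fixation and lysis. Until then, describe the enzyme as predominantly nuclear by immunofluorescence.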